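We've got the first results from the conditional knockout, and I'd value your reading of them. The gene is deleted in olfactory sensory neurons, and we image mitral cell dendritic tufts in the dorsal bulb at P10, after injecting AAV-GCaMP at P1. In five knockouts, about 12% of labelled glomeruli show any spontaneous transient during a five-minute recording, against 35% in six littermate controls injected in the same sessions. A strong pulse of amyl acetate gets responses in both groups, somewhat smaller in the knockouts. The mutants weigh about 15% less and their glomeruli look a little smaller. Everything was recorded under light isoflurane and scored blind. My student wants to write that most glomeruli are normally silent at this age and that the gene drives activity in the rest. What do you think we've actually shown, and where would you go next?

You've shown that fewer glomeruli are detectably active in knockouts under isoflurane, provided the difference holds with pups as the replicates. Neither of your student's claims follows yet. Isoflurane suppresses spontaneous activity, five minutes misses infrequent events, and neonatal AAV may express too weakly to reveal small transients, even where strong odour responses show. Treat 35% as a lower bound. The smaller pups, glomeruli and odour responses also fit developmental delay or weaker sensory input, perhaps compounded by poor suckling.

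I'd first check whether quiet glomeruli, or knockouts generally, are dimmer or noisier. Next, record both genotypes unanaesthetised, at nest temperature, for 20 to 30 minutes, then image the same glomeruli under isoflurane while monitoring breathing. If most control glomeruli are active awake, the silence claim goes. Otherwise, confirm it in a transgenic GCaMP line that is bright at P10. If the gap closes awake, suspect anaesthetic sensitivity.

If it persists, add weight-matched controls, stain for OMP to assess innervation, and image sensory terminals directly to locate the deficit.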